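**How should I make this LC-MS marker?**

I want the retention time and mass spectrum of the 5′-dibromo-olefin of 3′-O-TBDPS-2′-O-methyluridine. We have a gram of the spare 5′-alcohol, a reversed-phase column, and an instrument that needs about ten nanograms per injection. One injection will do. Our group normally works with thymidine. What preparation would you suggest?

**Best answer**

You would be moving familiar chemistry onto a sugar with an extra substituent, which can change the molecule's shape and let a reactive intermediate meet another part of itself. With 2′-O-methyluridine, oxidation and olefination give mostly a polar dead end, possibly because the uracil attacks the aldehyde. Anyone needing a stock of product should benzoylate N3 first.

That loss will probably happen in your flask too, but you need only nanograms. Even a 0.1% yield from 100 mg would supply thousands of injections, and a poor yield changes neither retention time nor mass.

Use the ordinary thymidine sequence. Oxidize with IBX, add the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents), work up, and identify your peak by its mass and 1:2:1 dibromide pattern.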